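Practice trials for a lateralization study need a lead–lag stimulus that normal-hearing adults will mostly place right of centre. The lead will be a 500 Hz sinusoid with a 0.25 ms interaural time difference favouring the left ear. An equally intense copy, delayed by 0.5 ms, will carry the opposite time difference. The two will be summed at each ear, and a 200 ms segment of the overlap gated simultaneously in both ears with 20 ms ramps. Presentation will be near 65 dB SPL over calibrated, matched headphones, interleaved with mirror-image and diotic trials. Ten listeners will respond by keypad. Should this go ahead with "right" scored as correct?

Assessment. A left-favouring lead would ordinarily suggest a leftward image through the precedence effect. Here, however, the segment is cut from the overlap and gated simultaneously at both ears, so no leading onset survives. Each ear receives the sum of two steady 500 Hz tones, which is simply another 500 Hz tone. Its position must follow from the resulting phases and amplitudes.

The period is 2 ms, making 0.25 ms equivalent to 45 degrees. The left ear receives the lead at zero and the lag at 0.75 ms, corresponding to phase delays of zero and 135 degrees. The right ear receives them at 0.25 and 0.5 ms, corresponding to 45 and 90 degrees. Equal components sum to a tone at their mean phase, which is 67.5 degrees in both ears. The net interaural time difference is therefore zero.

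The amplitudes differ, because each equals twice the cosine of half the separation between components. The left ear's separation of 135 degrees yields 0.77 times the amplitude of one component, while the right ear's 45 degrees yields 1.85. The ratio is about 2.4, or 7.7 dB in favour of the right ear.

Whether that is sufficient at a low frequency is the next consideration. The head casts little shadow at 500 Hz for distant sources, but listeners remain sensitive to level differences delivered over headphones, with thresholds around 1 dB. The zero time difference may keep the image from reaching the ear, yet nearly 8 dB should move it clearly off centre. Residual mismatch in calibrated headphones and ordinary asymmetries between ears are generally much smaller, and the mirror-image and diotic trials will expose individual bias. Near 65 dB SPL the weaker side remains easily audible, while the identical 20 ms ramps add no competing cue.

The practice trials should go ahead as designed, with "right" scored as correct. A clear majority of rightward responses is very likely, driven by the level difference that summation creates.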